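What does an empty result establish? Vesicles from mouse B cells given only interleukin-4 reliably show the marker CD9 on blots, but not CD63 or CD81. Nobody knows why, but testing only for CD81 can reject a preparation that contains vesicles.

A skin scraping can likewise be called negative for scabies when it holds chopped mites and broken eggshells, because the checklist omits fragments. The mechanisms need not match for the error to be shared: one recognisable form stands in for the whole target.

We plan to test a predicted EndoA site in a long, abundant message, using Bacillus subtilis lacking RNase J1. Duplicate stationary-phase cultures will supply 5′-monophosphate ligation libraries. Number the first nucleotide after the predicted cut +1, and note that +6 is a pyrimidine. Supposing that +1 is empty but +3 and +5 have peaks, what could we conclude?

This library also has a narrow entry requirement, so its blanks speak only for the form it accepts. The phosphate is our chosen marker, and EndoA's hydroxyl end lacks it. The downstream peaks may be remnants, like the eggshells, although here they get recorded. We could wrongly reject one real cut and invent two others.

In J1-deficient cells, an unidentified activity clips two nucleotides from hydroxyl ends, leaving monophosphates. At EndoA sites, a pyrimidine at +6 is associated with shifts of both two and four nucleotides. The pattern therefore fits a single cut at the predicted position. Confirm it as follows.

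1. Seek the +1 end by cDNA circularization, which needs no particular phosphorylation state.
2. Map the upstream 3′ end after dephosphorylation, in a strain lacking the four known 3′ exonucleases. It should abut +1.
3. Delete EndoA. All three 5′ ends should vanish, after normalizing to local RNA abundance.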